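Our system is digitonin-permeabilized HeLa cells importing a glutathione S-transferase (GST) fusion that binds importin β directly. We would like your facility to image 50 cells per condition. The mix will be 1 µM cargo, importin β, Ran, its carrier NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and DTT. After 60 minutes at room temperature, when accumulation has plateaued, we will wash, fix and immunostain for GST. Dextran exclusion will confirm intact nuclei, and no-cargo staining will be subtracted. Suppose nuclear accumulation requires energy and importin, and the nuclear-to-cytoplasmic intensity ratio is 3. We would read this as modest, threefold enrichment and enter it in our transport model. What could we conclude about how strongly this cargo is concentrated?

Dextran exclusion addresses leaky nuclei, and dependence on energy and importin would argue against simple sticking, so you would have good evidence of active import. The plateau also removes the worry of sampling too early.

To express concentrating power, though, the ratio must compare nuclear cargo with the pool it was imported from. After digitonin treatment, the cytoplasmic space is continuous with the bath, so that pool is your 1 µM mix. The wash then affects the two compartments very differently. The intact envelope should retain much of the nuclear cargo, while soluble cargo outside is rinsed away. Your denominator becomes whatever remains stuck to cytoskeleton and membranes. Subtracting no-cargo staining removes antibody background but cannot restore the lost pool.

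For illustration, if that residue were equivalent to 0.1 µM, a ratio of 3 would mean 0.3 µM in the nucleus, below the bath concentration. If binding sites held 5 µM, the same ratio would mean fifteenfold enrichment. Antibodies may also reach GST less easily in fixed nuclei than in extracted cytoplasm, and imaging 50 cells would average away neither bias.

You could therefore conclude that the cargo is actively imported, but its enrichment would remain unknown, and 3 should not enter the model. I would have us image fluorescently labeled cargo by confocal microscopy at plateau, unwashed and unfixed, with the mix and dextran still present. Dividing background-corrected nucleoplasmic intensity, excluding the rim, by that of the adjacent bath gives total enrichment. Remove free dye beforehand, since it would inflate the bath signal. If your model needs freely diffusing cargo, also use photobleaching to estimate how much of the nuclear signal is immobile.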